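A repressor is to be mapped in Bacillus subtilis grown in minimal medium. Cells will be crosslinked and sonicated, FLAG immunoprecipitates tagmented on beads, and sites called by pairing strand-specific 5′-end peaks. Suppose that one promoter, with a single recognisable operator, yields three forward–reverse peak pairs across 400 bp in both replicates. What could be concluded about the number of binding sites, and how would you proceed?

Model answer: The promoter's enrichment and the count of sites rest on different evidence. Counting assumes that each pair of boundaries encloses a target. Any treatment that subdivides selected molecules can create pairs enclosing nothing, and will do so reproducibly if it has preferred cutting positions.

Here Tn5 supplies the subdivision and has sequence preferences. It probably also holds its products together, so flanking DNA lacking the repressor is recovered. One operator might thus appear as several, even in both replicates. Binding in the region is supported, but three sites are not established.

In yeast, on-bead tagmentation resolves sites less well than ligation, favouring longer inserts and placing both strands' ends on either side. Whether that explains this bacterial pattern must be tested. Repeat with chromatin sheared short, elute, reverse crosslinks and purify. End-repair, A-tail and ligate adapters so that reads start at the sonicated ends. A single site should give one forward lobe to the operator's left and one reverse lobe to its right. Count extra sites only if they persist and lie farther apart than the error measured at isolated operators.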